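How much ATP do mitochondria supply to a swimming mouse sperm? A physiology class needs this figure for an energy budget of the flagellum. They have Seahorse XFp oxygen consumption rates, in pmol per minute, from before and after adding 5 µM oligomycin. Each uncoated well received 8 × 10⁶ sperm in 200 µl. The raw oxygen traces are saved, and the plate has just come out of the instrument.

**1. Which cell number belongs in the energy budget?**

Use the number inside the 2 µl chamber that forms during a reading. Mix each well now, count a 10 µl sample, and calculate N = sperm per µl × 2 µl. Expect around 80,000. Dividing by all eight million would shrink the ATP supply about 100-fold and could make mitochondria seem irrelevant to swimming.

**2. Should the class repeat the run with fewer, tethered sperm to avoid hypoxia?**

Density alone gives no reason to. Oxygen dips during measurement and is restored by mixing and waiting, which they should verify in their traces along with a level baseline. The large load is needed because only 1% of swimmers are measured, and tethering would alter the movement being budgeted.

**3. How do they obtain ATP production per sperm?**

They calculate (rate before oligomycin − rate after) × 2 × P/O / N, in pmol ATP per minute. The factor of two converts O₂ to oxygen atoms, and P/O is the assumed ATP yield per atom, roughly 2.5. Any settling would make this estimate too high.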